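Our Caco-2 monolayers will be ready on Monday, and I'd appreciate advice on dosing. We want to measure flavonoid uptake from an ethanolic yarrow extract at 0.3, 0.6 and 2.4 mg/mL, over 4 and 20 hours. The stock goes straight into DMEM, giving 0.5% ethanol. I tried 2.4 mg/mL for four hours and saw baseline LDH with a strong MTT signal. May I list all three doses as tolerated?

A low LDH value reflects what the cells encountered after the stock mixed with DMEM, which may differ from what you pipetted. At 2.4 mg/mL, damaging hydrophobic compounds could be precipitating, while 0.3 and 0.6 could still make membranes leak. Four-hour MTT may look strong either way. Support for this pattern is limited and its cause unsettled, so let your own plate decide.

Halve the stock repeatedly in ethanol to give seven final doses from 2.4 to about 0.038 mg/mL, all at 0.5% solvent. Test them together at 4 and 20 hours, with vehicle and complete-lysis wells. Plot 100 × (treated − vehicle) / (lysis − vehicle). Starting at the bottom, retain only doses preceding the first above 10%, even if 2.4 looks clean again. If none passes, dilute further.

Meanwhile, briefly spin cell-free mixtures at low speed. An increasing percentage drop in absorbance at 370 nm across the doses points to precipitation. Check that extract does not lower the LDH signal of a lysate, and verify leakage again in your actual uptake wells.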